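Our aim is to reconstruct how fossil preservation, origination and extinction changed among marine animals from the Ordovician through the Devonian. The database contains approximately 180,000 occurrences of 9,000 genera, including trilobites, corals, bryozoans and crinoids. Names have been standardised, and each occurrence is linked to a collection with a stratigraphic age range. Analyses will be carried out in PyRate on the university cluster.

Model choice. Metropolis-Hastings sampling is impractically slow at this size, so origination and extinction times will be Gibbs sampled. We will exclude the customary Gamma model of among-lineage preservation (-mG). In large analyses, the two together can yield chains that pass individual diagnostics yet give widely different preservation rates, probably because they mix poorly. The prevalence, magnitude and direction of the error remain unknown, which rules out later correction.

Preparation. Cambrian and Carboniferous occurrences will be included to reduce edge effects. In each of ten replicates, every collection will receive a single randomly drawn age. We will select the preservation model with -PPmodeltest and align any rate shifts with stage boundaries. The setting -pP 1.5 0 will let the data inform the rate of the gamma prior, which is distinct from -mG.

Sampling. Initial runs will last 10 million iterations, with the first 10% discarded. They will be lengthened until every effective sample size is above 200.

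Acceptance. No result will be accepted on the strength of one chain. Before any pooling, preservation rates from all replicates will be superimposed for each bin. Substantial disagreement will halt the analysis, since merged output would misrepresent it as age uncertainty. We will then launch independent chains on one fixed set of ages. Disagreement among those chains will indicate nonconvergence.

Validation. Both samplers will be applied to one crinoid order without -mG. We expect nearly identical preservation rates and lineage times, and will assess them against the one-to-one line.

Diversification. Because Gibbs sampling lowers the resolution of diversification rates, mean origination and extinction times will be extracted per replicate with -ginput. LiteRate will analyse each set for an initial 200 million iterations. Converged runs will be pooled after burn-in.

Limitations. We will state that the model treats lineages as equally preservable. Sampler agreement verifies only the computation, so sensitivity to this assumption will be examined with -mG and Metropolis-Hastings in smaller groups.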